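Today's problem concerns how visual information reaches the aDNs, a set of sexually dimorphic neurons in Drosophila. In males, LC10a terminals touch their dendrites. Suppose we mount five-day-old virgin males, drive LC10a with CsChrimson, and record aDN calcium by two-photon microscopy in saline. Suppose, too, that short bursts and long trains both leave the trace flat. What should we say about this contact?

We should hold our verdict, because this pathway works and inhibition keeps its response out of sight. Changing the pulse pattern leaves that inhibition in place.

So we change the bath. We add 150 µM picrotoxin to block GABA-A receptors and glutamate-gated chloride channels, and 50 µM CGP54626 to block GABA-B receptors. We wait 15 minutes and stimulate in that same solution. Now the dendrites respond, and they respond more strongly with 300 µM picrotoxin. Keep your imaging plane on the contact site, since the axons give no clear answer.

Under picrotoxin, cells can also become active on their own. We therefore compare the same dendrites before and after treatment and count only signals timed to the light. Those signals must be missing in males given vehicle and in drug-treated males that never ate retinal.

The contact we started with is the likeliest route, though freeing the whole brain from inhibition could open a relay. We write down "pathway revealed by disinhibition" and make directness our next experiment.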